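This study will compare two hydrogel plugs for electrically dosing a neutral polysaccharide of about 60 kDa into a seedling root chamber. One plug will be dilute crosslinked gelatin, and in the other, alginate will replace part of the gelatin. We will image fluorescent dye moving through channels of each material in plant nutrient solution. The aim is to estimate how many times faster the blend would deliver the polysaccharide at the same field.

The primary outcome will be the blend-to-gelatin ratio of apparent mobility for a neutral 70 kDa dextran, chosen because it is near the cargo's size.

A small dye alone could mislead. Large dextrans lag small ones in dilute crosslinked gelatin yet outpace them in gelatin-polyacrylate, so a small tracer can understate that blend's benefit roughly threefold. Findings differ among labs, and alginate is a different polymer, so we will check for size dependence by running a 3 kDa dextran in parallel.

Each tracer will be checked for residual charge and run in nutrient solution in at least three channels per material. We will calculate the field as E = IR/L from current, measured gel resistance and channel length. Front velocities over equal periods with and without the field will give μ = (v_on − v_off)/E.

Ratios and their uncertainties will be reported by size, as measures of tracer transport. A common ratio will be quoted only if they agree within error. The choice of plug will rest on the 70 kDa result.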